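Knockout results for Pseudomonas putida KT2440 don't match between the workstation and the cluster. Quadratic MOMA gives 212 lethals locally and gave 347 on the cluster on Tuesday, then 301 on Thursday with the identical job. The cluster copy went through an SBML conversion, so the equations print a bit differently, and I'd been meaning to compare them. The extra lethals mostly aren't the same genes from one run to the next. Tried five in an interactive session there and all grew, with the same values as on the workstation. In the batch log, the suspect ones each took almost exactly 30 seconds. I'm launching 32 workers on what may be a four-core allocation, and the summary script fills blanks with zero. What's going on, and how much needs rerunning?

The extra lethals are almost certainly solves hitting a 30-second timeout because the workers are competing for cores. Your script then turns the blanks into zero growth. The shifting gene lists and five matching results argue against the SBML conversion, so that comparison can wait.

Check the allocation, run one worker per core with one solver thread each, and raise the limit to about 300 seconds. Record solver status and keep failures as missing values.

Rerun every knockout that was blank, non-optimal or near 30 seconds, including any scored as viable. If you can't identify those, rerun the whole cluster screen. Check the workstation output for blanks too, since its 212 may include failures. The two lethal lists should then match gene for gene.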